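An ecologist would naturally assume that a bright spot on a rarity map holds species with tiny ranges. Yet species that have seldom been collected also get tiny mapped ranges, so an ordinary collecting site can glow like a refuge.

A neuroscientist may likewise infer an excitatory connection when one neuron's firing predicts another's activity. But information scores also reward predicting silence, which lifts unconnected pairs up the ranking. Each number can be raised by something besides the property it stands for.

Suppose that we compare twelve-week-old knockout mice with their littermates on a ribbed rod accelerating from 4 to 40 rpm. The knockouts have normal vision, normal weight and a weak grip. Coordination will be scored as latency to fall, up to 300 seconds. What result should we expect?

Fall time also has a second source, because a mouse that stops keeping pace can hang on and revolve. Clinging adds seconds as sparse records add rarity and predicted silence adds information. We should therefore suspect that the knockouts will fall sooner, and look clumsy, even if they walk equally well.

Unlike the false hotspots, however, this extra contribution may be a phenotype worth keeping, and ending trials at the first rotation would discard it. Note the time of the first full passive revolution, leave the clock running until the fall or limit, and count revolutions. Shorter walking time is consistent with impaired coordination. Similar walking time followed by fewer revolutions and earlier falls points to reduced ability or motivation to hold on.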